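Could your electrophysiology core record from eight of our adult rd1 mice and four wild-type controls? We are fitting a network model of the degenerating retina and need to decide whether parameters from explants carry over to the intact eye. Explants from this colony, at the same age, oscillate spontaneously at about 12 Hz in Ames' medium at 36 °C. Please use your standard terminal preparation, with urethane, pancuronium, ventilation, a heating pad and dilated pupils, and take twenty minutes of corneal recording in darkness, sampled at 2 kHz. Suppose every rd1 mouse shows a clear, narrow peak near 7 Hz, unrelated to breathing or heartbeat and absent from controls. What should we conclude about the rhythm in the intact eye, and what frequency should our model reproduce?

A narrow 7 Hz peak in all eight rd1 mice, absent from four controls, would be hard to blame on the equipment. Breathing and heartbeat are excluded, pancuronium makes muscle activity and eye movement unlikely, and the sampling rate is ample. A brain rhythm conducted to the cornea is possible, but the genotype specificity and the oscillating explants favour a retinal source.

The step from 12 to 7 Hz is harder to interpret. Colony and age are matched, but the eye recordings add urethane as well as an intact circulation. Urethane acts on inhibitory and excitatory transmitter receptors and can alter membrane conductances, so it could slow an oscillator that depends on the membrane potential of coupled amacrine and bipolar cells. The wild-type mice receive it too, but they have no rhythm to slow, so they cannot control for this. Agreement across all eight mutants does not help either, since all share the anaesthetic.

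Temperature could contribute, because a heating pad holds the core warm while an exposed eye may run cooler. If frequency roughly doubles over ten degrees, explaining the whole gap would need a retina near 28 °C, so I would expect cooling to account for only part. Pancuronium is charged and should enter the retina poorly, and pupil dilation should matter little in darkness. A corneal electrode weights cells differently from an explant electrode, but that should mainly change the amplitude of a shared rhythm.

I would conclude that the intact rd1 eye very probably oscillates, and does so near 7 Hz under this preparation. That would not show that explant parameters fail to carry over, or that an awake eye runs at 7 Hz. The model should keep 12 Hz as its provisional target, labelled as the drug-free explant value at 36 °C. The one check I would request before any refitting is to expose those explants to urethane at an anaesthetic concentration, followed by washout, since reversible slowing towards 7 Hz would implicate the drug. I am fairly confident that retuning now is unjustified, but the frequency in the awake eye remains uncertain.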